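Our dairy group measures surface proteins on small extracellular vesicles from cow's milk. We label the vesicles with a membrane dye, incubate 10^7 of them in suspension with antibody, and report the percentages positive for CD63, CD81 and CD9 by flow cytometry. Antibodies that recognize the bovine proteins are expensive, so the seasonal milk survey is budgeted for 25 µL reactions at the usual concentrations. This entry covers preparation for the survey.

1. Stain each marker in both 25 and 100 µL, holding antibody concentration and vesicle number constant. Small reactions can cut CD63 positivity about fourfold while sparing CD81 and CD9. Milk needs its own check, since the evidence comes from melanoma vesicles.
2. Cross both volumes with 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, using matched isotypes. Doubling antibody alone may leave the undercount hidden.
3. Adopt the cheapest reaction whose positive percentage resists further increases from extra volume, extra antibody or fewer vesicles, because apparent saturation alone proves too little.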